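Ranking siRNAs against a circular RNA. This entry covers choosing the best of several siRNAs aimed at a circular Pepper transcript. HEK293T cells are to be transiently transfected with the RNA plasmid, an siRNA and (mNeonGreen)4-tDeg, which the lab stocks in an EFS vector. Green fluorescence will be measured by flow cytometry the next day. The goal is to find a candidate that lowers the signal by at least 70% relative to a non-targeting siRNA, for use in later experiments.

Most people would take the stock EFS plasmid and read the percentage drop in green as knockdown. That would reject even a perfect siRNA. In transiently transfected HEK293T cells, the EFS reporter is bright without Pepper and activates only about twofold, so removing all the RNA would only halve the signal. Under UbC the background is nearly dark and activation is roughly tenfold, leaving room for a drop of about 90%.

1. Put the reporter under UbC by replacing miniCMV in Addgene #129402 using MluI/HindIII. This step matters most, because it sets the range within which the candidates are ranked.
2. Seed 24-well plates 24 h ahead so that the cells are attached and growing. For pictures, also seed 1 × 10^5 cells per 14 mm coverslip.
3. Plan triplicates of reporter plus Pepper with each siRNA, including the non-targeting one. Add reporter wells with non-targeting siRNA and no Pepper, since these show what complete loss of the RNA looks like.
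4. Transfect 500 ng per plasmid with 1.5 µL Lipofectamine 3000 in Opti-MEM. Hold the siRNA dose constant so that candidates compete fairly.
5. Change the medium after 5 h and incubate for another 24 h, keeping all wells on one schedule so that their expression is comparable.
6. Trypsinize, wash and resuspend in cold PBS to obtain single cells. Read the FITC channel (525/40), and image the coverslips to see the background directly.
7. Divide the non-targeting mean with Pepper by the no-Pepper mean. This activation ratio records the range of the assay.
8. Calculate each candidate's signal loss as 1 − (candidate mean ÷ non-targeting mean with Pepper). This describes fluorescence, which need not be proportional to RNA copies.

Apply the 70% cutoff to the UbC readings, and take forward the passing siRNA with the largest loss.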